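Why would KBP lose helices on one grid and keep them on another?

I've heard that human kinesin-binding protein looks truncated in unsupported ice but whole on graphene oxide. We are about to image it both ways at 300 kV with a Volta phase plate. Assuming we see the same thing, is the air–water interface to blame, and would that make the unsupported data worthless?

Partial unfolding at the interface is a likely reason, but it hasn't been demonstrated. Nor does the complete density on graphene oxide prove that the film shields the protein. It might instead steady a region that is already disordered.

What happens is much clearer than why. Without a support, the map is missing roughly a third of the helices, yet about 20% of the particles are whole and widely oriented. On graphene oxide almost all are whole, but they favor a few orientations, which smears the map. The preparation determines both properties, and the unsupported data are valuable because their intact particles show the sides you otherwise miss.

Either explanation leads to the same processing. Take the full unsupported stack, strip out the abundant truncated classes, and divide what remains into a larger number of 2D classes. Keep the sharp, complete ones, including the sparse ones, recognizing them from your graphene oxide averages. Save 30–35° tilting, with its signal penalty, for any views still lacking, and begin by merging the two intact sets.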